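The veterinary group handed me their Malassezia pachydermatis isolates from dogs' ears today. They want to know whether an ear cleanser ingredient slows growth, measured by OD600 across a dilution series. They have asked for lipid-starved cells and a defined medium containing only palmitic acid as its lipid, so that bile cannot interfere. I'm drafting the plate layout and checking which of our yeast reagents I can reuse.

I must supply the palmitic acid in 1% Tergitol NP-40, diluting a warm, filtered stock of 10 mM acid in 10% detergent tenfold. That should give healthy untreated controls, with no growth from the detergent itself. Our Brij-58 stocks feed Saccharomyces synthase mutants, but would probably leave me no growth to inhibit, even at 1 mM palmitate. Slight growth in older Brij recipes may have been fed by carried-over lipid. Evidence for this species is limited to one strain, so each isolate first gets both carriers, plus and minus palmitate.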